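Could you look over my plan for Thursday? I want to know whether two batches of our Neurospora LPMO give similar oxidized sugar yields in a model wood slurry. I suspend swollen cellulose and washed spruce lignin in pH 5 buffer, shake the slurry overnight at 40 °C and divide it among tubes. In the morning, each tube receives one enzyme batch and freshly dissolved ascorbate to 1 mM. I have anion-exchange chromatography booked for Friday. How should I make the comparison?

Keep your schedule and run an ordinary side-by-side assay. I would question the overnight step if lignin were the only electron donor. In that case, a long warm wait with cellulose can lower the yield, and washing can remove the soluble phenolics that seem to carry the electrons, so you would mix fresh lignin, cellulose and enzyme together. Your enzyme receives fresh ascorbate as the reaction begins, however, and does not depend on lignin for its electrons.

1. Prepare triplicates for each batch from the same well-stirred slurry, using equal protein doses.
2. Include a no-enzyme blank containing slurry and ascorbate, since ascorbate can contribute peaks of its own.
3. Give all tubes identical shaking, temperature and reaction time.
4. Integrate the same oxidized sugar peaks throughout, subtract the blank and compare the batch means against the replicate scatter.

You can read the result as the batches' relative performance in this slurry. If you ever omit the ascorbate, check overnight slurry against a fresh mixture first, because laboratories disagree about the cost of such a wait.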